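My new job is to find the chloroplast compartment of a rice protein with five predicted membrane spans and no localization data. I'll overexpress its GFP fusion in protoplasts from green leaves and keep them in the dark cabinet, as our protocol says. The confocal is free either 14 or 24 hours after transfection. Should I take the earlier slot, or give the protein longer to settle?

Extra darkness may settle nothing. Overexpressed SCY1-GFP, a multi-pass thylakoid protein, looks stromal in dark-incubated Arabidopsis protoplasts but reaches thylakoids in light. My rice protein may or may not do likewise, so I need both conditions.

I'll divide one transfection, keeping half dark and illuminating half for 12 hours during the donors' day, at matching temperatures. I'll add stromal and envelope markers and unmix GFP from chlorophyll. If only light brings the fusion onto chlorophyll, with the stromal marker unmoved, I'll trust the lit cells. I'm booking the earlier slot for both wells.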